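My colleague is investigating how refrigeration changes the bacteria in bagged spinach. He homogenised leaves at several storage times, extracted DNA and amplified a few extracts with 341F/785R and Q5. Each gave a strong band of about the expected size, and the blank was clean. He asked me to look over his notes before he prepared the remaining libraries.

Bands like these arise when primers copy any suitable small-subunit gene, and homogenised leaves supply abundant chloroplast and mitochondrial templates. His bright products could be almost entirely spinach.

I advised aligning both organelle genes and, if the sequence permits, ending the reverse primer where chloroplast differs from a conserved bacterial base. One such mismatch can suppress nearly all chloroplast amplification without a blocker. Simply putting that oligo into his existing mix would probably fail, however, because Q5 edits mismatched ends. He should buy it with a phosphorothioate bond joining the two final bases, or amplify with non-proofreading Taq.

He also needs a database coverage check, requiring perfect matches over the last five bases, to ensure that the groups he cares about remain detectable.

The approach has behaved inconsistently between labs, so I requested a small sequencing comparison of old and new primers. Mitochondria will probably persist. The provisional 30–90% bacterial yield applies to grapevine galls after verified suppression, and fresh spinach could fall well below it. His poorest pilot sample should determine the pooling.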